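**Handbook: weak implant scans**

Does a flat endpoint call for a longer experiment? Consider lipid drug formulations digested in a test tube. Drug in the watery phase can plummet within five minutes, possibly because digestion products briefly exceed what the medium can hold, then partly recover. Generally, when a change reverses, waiting conceals it.

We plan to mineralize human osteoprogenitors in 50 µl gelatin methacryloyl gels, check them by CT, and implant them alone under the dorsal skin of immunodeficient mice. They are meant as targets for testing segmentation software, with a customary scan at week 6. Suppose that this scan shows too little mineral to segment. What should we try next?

As in the digestion assay, an unwatched interval gives an early state time to vanish. Visible mineral corresponds to the brief drop, and week 6 to the recovered sample, though the chemistry is unrelated. Extending the wait would waste animals and could discredit usable constructs.

Without an osteoinductive factor, mineral in these gels is visible in weeks 1–3 and resorbs after about week 5. Evidence for that window is limited, so proceed as follows.

1. Scan a fresh pilot at baseline and weekly through week 5, keeping the threshold fixed.
2. Track mineralized volume times mean mineral density as a fraction of baseline.
3. Collect the software's test images in weeks 1–3, before retention falls substantially, and confirm mineral by histology.
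4. If the target must survive to week 6 or beyond, add BMP-2 at implantation.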